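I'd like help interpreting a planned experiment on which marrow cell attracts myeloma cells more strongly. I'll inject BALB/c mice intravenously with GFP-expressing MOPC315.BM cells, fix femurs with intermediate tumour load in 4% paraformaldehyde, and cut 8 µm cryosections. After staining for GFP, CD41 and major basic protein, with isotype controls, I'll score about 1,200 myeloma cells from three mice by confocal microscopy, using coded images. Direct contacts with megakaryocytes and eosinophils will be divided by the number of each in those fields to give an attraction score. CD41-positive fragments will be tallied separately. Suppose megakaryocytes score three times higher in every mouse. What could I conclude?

The obvious reading is that megakaryocytes attract myeloma cells more strongly, since the difference repeats across mice and you have corrected for cell number.

However, dividing by number treats each cell as an equal target. Megakaryocytes are roughly 20–50 µm across and eosinophils about 10 µm. In a thin section, room for neighbours grows with the length of a cell's outline, so even randomly placed myeloma cells would touch each megakaryocyte roughly two to four times as often. Your threefold difference sits within that range. It would recur in every mouse, and neither coding the images nor separating CD41 fragments removes it.

You can use the same images to calculate contacts per micrometre of perimeter. Better still, repeatedly shuffle the myeloma label among similarly sized marrow cells in each field, and compare observed with expected contacts for each mouse. An excess would support preferential association, although attraction would still need a migration assay.

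As it stands, you could conclude that each megakaryocyte touches more myeloma cells, but size alone could explain that.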